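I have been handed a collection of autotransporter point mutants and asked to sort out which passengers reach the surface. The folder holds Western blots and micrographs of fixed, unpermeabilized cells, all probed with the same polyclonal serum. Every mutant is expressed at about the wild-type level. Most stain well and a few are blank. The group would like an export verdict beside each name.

Most people would start by marking the blank ones as export failures. But my blots only establish that the serum recognizes unfolded protein. A single change might reshape a working surface passenger and bury the few epitopes available on cells. For now I'll write "not detected by this antibody", while accepting the stained ones as exported.

I need evidence that bypasses those epitopes. I'll shave unfixed, intact cells, beginning with 20 µg/mL proteinase K and 10^9 cells/mL at 37°C, long enough to strip wild type without touching a protease-sensitive periplasmic marker. After stopping digestion, I can compare treated and untreated samples by Western, where I know the serum works.

I'll also tag the passengers away from the mutations, check expression, and co-stain alongside untagged and export-defective controls. If they are normally shed, I'll blot the medium and check for lysis.

Any sound evidence of exposure earns "exported", though I'd prefer two kinds. "Defective" needs every exposure test to be negative, plus digestion once the cells are permeabilized. Disagreements stay unresolved.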